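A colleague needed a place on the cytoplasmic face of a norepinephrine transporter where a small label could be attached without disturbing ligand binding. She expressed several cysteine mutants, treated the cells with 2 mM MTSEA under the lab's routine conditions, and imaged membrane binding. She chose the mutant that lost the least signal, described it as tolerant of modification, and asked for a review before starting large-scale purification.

The chosen site may simply have escaped modification. MTSEA is nominally permeant, yet an insufficiently permeabilized membrane can make a disabling reaction look mild. Before purifying anything, she should collect MTSEA curves across rising digitonin concentrations, each normalized to a detergent-matched control without reagent. She should then compare the mutants at the lowest concentration where detergent no longer limits inhibition and controls retain membrane binding. Partial inhibition supports tolerance only if it plateaus with both reagent and detergent. A site showing no inhibition needs separate evidence that it reacted.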